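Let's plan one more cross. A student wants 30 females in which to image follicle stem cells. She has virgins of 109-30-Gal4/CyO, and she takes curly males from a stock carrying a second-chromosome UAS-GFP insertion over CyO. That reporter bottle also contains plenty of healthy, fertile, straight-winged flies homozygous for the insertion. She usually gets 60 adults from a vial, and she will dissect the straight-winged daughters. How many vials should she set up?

Remember when a class goes missing: both chromosomes must damage the same essential gene. Because 109-30-Gal4 is inserted in *sickie*, pairing it with the lethal allele sick^NP0608 gives essentially no adults. But her reporter homozygotes thrive, so that chromosome carries no recessive lethal, in *sickie* or elsewhere.

So we use ordinary ratios. CyO homozygotes die, one third of the adults have straight wings, and half of those are female. That makes ten per vial. Three vials will do on average, and a fourth gives her some margin.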